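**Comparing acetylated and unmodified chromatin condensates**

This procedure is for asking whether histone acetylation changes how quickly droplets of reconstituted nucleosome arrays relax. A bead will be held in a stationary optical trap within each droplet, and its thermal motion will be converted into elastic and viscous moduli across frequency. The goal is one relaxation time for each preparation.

Acetylation could alter how viscosity is shared between modes, which can move the G′/G″ crossover even if neither relaxation time changes. For two well-separated modes, the inverse crossover heads toward the shorter time once the fast viscosity is more than about a quarter of the slow one.

1. Fit both moduli with two Maxwell elements, because this separates times τᵢ from viscosities ηᵢ. At angular frequency ω, use G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²).
2. Repeat with one element and examine both sets of residuals. Chromatin might need one, two or many modes, and a model that misses systematically should not supply your time.
3. Remove the two lowest frequencies and refit, since they constrain the slow time most. If it shifts, or its reciprocal is below your ω window, reach lower frequencies or label it apparent.
4. Track untrapped beads to check the summed viscosity independently.
5. Use crossovers if one element describes both preparations. Where two are clearly required, judge acetylation by the slow times and their uncertainties, and tabulate the fast times and viscosity ratios too.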